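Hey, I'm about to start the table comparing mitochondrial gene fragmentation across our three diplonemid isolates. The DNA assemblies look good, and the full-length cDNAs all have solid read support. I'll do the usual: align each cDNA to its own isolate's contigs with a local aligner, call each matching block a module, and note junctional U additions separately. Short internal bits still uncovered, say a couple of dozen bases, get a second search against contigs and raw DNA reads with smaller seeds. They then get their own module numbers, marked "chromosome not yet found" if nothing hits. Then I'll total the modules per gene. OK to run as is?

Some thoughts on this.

Good assemblies and well-supported cDNAs make sequencing artifacts a small concern, and matching each isolate to itself removes strain divergence. Junctional U additions are already handled. Searching raw reads with smaller seeds should recover most ordinary short modules missing from the contigs. What bothers me is the last step, where failure to match becomes evidence for another module.

That assumes the RNA resembles its template. Diplonemid mitochondria also have substitution editing, with C-to-U and A-to-I changes that can be densely clustered, as in nad4. In cDNA these appear as C-to-T and A-to-G differences. A couple of dozen heavily edited bases could stop a local alignment even though their template sits directly beside the matching block. Smaller seeds may still fail, and raw DNA reads contain the same unedited sequence.

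If such a patch lies inside a module, this procedure could count one module as three: two matching flanks and a supposedly missing piece. At a module's end, it could turn one into two. Differences in editing among the isolates would then look like differences in fragmentation. Real tiny modules exist, so length alone cannot decide, but an uncovered stretch of this size with no hit even in raw reads makes me suspect editing ahead of a missing chromosome.

I am confident the risk is real, though I cannot tell how many genes it affects, so I would change the rule before totaling. Realign each uncovered stretch against the DNA continuing from its neighboring blocks, allowing genomic A to match cDNA G and genomic C to match cDNA T, and merge pieces that prove contiguous in one cassette. Anything still unplaced should be listed as unresolved, without a module number, and kept out of the confirmed totals.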